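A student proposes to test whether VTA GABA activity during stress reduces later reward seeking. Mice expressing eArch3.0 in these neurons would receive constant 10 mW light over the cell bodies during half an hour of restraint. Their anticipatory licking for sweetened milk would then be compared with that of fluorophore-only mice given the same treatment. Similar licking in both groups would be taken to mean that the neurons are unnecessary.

Half an hour of constant light is a long time to rely on eArch3.0.

Question 1. Would similar licking justify the student's conclusion?

No. In restrained mice at 10 mW, this opsin's effect on accumbens oscillations subsides over one minute. The neurons may be active for much of the stress period.

Question 2. Which change matters most?

The student should substitute eNpHR3.0. Its downstream effect spans the full 30 minutes and is strong enough to alter later behavior. The illuminated controls should stay.

Question 3. What must be measured before the licking experiment?

Laboratories report different outcomes, so the student needs recordings of light-responsive units from a few mice at the intended power and duration. Early, late and post-light rates should each be divided by the light-off rate during restraint. Returning or rebounding activity calls for testing shorter illumination or validating another inhibitor. With suppression intact to the end, the student should proceed using eNpHR3.0.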